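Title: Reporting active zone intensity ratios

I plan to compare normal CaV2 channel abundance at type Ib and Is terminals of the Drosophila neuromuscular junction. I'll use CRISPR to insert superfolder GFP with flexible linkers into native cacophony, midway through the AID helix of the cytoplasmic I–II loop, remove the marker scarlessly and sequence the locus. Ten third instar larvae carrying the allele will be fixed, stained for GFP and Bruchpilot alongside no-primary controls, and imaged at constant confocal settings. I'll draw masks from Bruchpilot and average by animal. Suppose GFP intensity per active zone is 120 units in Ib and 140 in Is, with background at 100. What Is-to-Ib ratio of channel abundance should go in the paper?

Subtracting background gives me 40/20, or 2.0, but what produces that signal? The stain detects GFP whether or not it belongs to a working channel.

Tagging Cacophony can be harmless at a tolerant site. However, the AID helix binds the CaVβ subunit, which the channel needs for surface trafficking and normal gating. Inserting GFP midway through it should destroy that binding surface, and flexible linkers won't restore it. I'd expect little tagged channel at active zones. Because cacophony is essential and X-linked, hemizygous males and homozygous females would probably die, leaving heterozygous larvae whose synapses rely on untagged channels.

What would I see with no tagged channel there? Bruchpilot would still supply masks, and nonspecific anti-GFP binding, which no-primary controls miss, could plausibly supply 20–40 units. Any real signal would reflect a defective channel.

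I wouldn't report either 2.0 or the uncorrected 1.17 as normal channel abundance. I'd move the tag to a tolerant site such as the N terminus, confirm male viability and normal evoked release, and remeasure against fully stained untagged larvae.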